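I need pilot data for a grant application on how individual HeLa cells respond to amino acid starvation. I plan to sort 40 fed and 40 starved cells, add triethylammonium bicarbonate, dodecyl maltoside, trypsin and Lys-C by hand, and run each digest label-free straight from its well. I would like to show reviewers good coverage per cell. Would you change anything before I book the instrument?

I would add 250 µM dithiothreitol (DTT) to that mix, with no alkylation afterward. As written, your recipe leaves disulfides unbroken, so cysteine peptides will be missing from the pilot. Digest normally, then add 1 µL of 1.5% formic acid per roughly 4 µL, refrigerate and inject directly. Remove fixed carbamidomethylation from the search so that cysteine is unmodified, or the recovered peptides will stay invisible.

Is this certain to improve your numbers? In manual single HeLa digests, DTT does make cysteine peptides detectable without alkylation, and it adds something like a fifth to the precursor count, though less than a tenth to the protein count. Other labs' results are mixed, however, so don't promise reviewers that figure. Get your own from spare fed cells of similar size, prepared on one plate with and without DTT. Inject in random order, search without matching between runs, and count cysteine precursors, total precursors and proteins. Quote those counts in the application, and plan on DTT for both fed and starved cells.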